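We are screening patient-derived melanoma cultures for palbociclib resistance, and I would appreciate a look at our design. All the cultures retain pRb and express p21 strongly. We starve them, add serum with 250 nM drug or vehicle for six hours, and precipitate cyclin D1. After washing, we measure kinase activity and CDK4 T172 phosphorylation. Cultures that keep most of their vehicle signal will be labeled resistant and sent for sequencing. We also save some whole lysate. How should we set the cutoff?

Do not set a cutoff on that pull-down, because it could label your sensitive cultures resistant. At a dose that suppresses pRb phosphorylation in cells, cyclin D1 precipitates can retain both of your signals.

Palbociclib is reversible and should leave during washing. It also appears to change which complexes are active. Even when most cyclin D1-CDK4 starts out bound to p21, the active kinase after treatment seems to be p21-free. Your antibody still catches it, whereas a p21 antibody reveals a decrease.

I would proceed this way.

1. Run a DNA-labeling time course for each culture and select a harvest before S phase.
2. Treat with a range of doses and blot whole lysates for phospho-T826 and total pRb. Divide the first by the second, normalize to vehicle, and rank the cultures on these curves. Confirm suspected resistance with a proliferation assay before sequencing.
3. To characterize the kinase, use equal shares of each lysate for cyclin D1, cyclin D3 and p21 precipitations. You need them side by side because they sample different populations.
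4. Measure activity, CDK4, cyclin and p21 in every precipitate. Report the recovered amounts alongside activity divided by CDK4.
5. Separate CDK4 in two dimensions and calculate the T172-phosphorylated share as the most acidic spot divided by all CDK4 spots.
6. Add a control with roscovitine present throughout stimulation, to show that you can see cyclin-bound T172 phosphorylation decline.

A culture with suppressed cellular phospho-pRb and active cyclin precipitates is responding at the target. Lower activation in its p21 precipitate supports that conclusion, although CDK2 or CDK7 inhibition can do the same.

This behavior is known only qualitatively, from one colon carcinoma line, so test it first in a melanoma culture you know is sensitive. Remove p21 from the treated lysate and check whether cyclin D1 still brings down active kinase from what remains.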